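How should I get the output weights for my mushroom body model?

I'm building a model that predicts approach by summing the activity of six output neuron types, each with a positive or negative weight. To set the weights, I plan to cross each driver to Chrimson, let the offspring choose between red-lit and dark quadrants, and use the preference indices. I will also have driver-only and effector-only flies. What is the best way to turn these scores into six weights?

Best answer: First find out whether each cell type has a single sign to give you. For MBON-γ2α′1 and MBON-β′2mp, activation shifts preference one way in dim light and the other way in bright light, relative to controls. A weight measured at one setting could put the wrong sign into every prediction. The cause is unknown, and whether other cell types do this is open, so check all six.

1. Run each driver through an intensity series. A workable start is 1, 5, 10, 20 and 50% of maximum. This costs more flies, but it is the step that matters most.

2. Run both genetic controls at every level. Control flies avoid very dim red light and approach brighter light, so neither zero nor a pooled control score is a valid baseline.

3. Record irradiance where the flies walk, along with pulse pattern and duration. Percentages won't carry over to an arena with a different diffuser.

4. Inspect locomotion. Activation at the top of that series sometimes impairs movement, which invalidates the choice score. Report those conditions, but keep them out of the fit.

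5. At each level, calculate the experimental preference minus the matching control preference, with a confidence interval. Do this for each control line.

6. Test the genotype-by-intensity interaction before saying that the effect changes with intensity. Significance at one level and none at another doesn't establish that. Retest any isolated effect with new flies.

7. If a driver is null throughout, confirm that its opsin works before entering a zero.

Publish all six curves with the model. Where the valid effects agree in direction, use that sign and state the range tested. Where they reverse, don't average them into one weight. Run the model with each sign for that cell, and report which predictions depend on the choice.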